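Dear Colleague,

Why would heart tissue that still releases cells stop giving good harvests? The protease used for collection probably removes the dish's adhesive coating too. Without serum to replace it, new cells clump or retreat. The general danger is that a recovery step takes more than intended, and biology gets the blame.

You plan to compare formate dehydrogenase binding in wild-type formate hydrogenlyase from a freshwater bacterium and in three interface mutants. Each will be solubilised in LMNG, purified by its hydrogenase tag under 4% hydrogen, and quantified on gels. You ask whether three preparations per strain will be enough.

Every replicate would send a delicate attachment through the same extraction, and a systematic loss doesn't average out. Your purification stands where the protease does, and the dehydrogenase where the coating does. If even the wild type is stripped, all four strains will look alike, and you could dismiss residues that matter. Adding the lost material back, as one does with a dish, would change your question.

My suspicion comes from the E. coli complex. Purification under hydrogen preserves its activity but loses almost all its dehydrogenase, FdhF, whereas air retains some while injuring the nickel-iron site. The explanation is unproven, and your enzyme needs its own test. Split one wild-type batch between those atmospheres, with identical lysis and buffers, and measure dehydrogenase relative to the tagged subunit. Adopt whichever retains it, then repeat that preparation and use its scatter to choose your replicate number.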